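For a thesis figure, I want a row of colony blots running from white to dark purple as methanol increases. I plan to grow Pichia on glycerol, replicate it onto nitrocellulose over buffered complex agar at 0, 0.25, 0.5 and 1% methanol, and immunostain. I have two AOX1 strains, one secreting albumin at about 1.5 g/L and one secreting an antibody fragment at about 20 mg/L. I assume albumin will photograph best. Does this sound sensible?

Use the antibody fragment strain, at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol, with an empty-vector strain as the negative control. A weak secretor should darken over roughly 0.05–0.2%, which your planned series skips. The albumin strain may be fully purple even at zero, probably because a little uninduced secretion accumulates and saturates the stain. Smaller doses would not fix that. This expectation rests on little evidence, so run a pilot, keeping the zero plate away from methanol vapor and developing the whole row equally.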